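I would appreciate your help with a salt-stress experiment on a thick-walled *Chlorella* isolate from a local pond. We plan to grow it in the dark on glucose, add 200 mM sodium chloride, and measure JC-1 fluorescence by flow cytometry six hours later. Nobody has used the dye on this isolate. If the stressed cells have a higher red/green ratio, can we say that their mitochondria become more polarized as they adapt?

You can say so only after showing that depolarization lowers the ratio in your isolate. In a strain of another walled alga, *Prototheca wickerhamii*, the uncoupler CCCP can raise it instead, for reasons that remain unclear. That makes a misleading response a risk for your *Chlorella*, though it may behave perfectly well.

I would spend the first session staining cells after vehicle or CCCP at 5, 20 and 50 µM. View the two channels individually, and run unstained cells with and without salt, since algal pigments can add fluorescence. If you see no fall, try the same reagents on cells that normally respond. If those work, changing the loading or the probe is worth trying, but either change must pass the uncoupler test itself.

Then include vehicle and CCCP whenever you run salt samples. Given a clear fall with CCCP, intact stressed cells and no interfering fluorescence, call your rise hyperpolarization. If the control fails, do not turn the scale around, because it may not measure potential. Show both shifts and describe at most a possible mitochondrial perturbation of unknown direction.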